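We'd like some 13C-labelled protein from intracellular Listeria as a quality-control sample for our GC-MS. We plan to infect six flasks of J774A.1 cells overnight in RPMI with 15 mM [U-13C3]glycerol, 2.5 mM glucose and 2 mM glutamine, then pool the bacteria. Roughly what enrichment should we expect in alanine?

Your label has to get through a host that has a more attractive fuel on hand, and cells in that position can shut out the less attractive one. Here glucose probably restricts the macrophages' glycerol uptake. The mechanism is unconfirmed, but with your mixture expect essentially no excess 13C in either bacterial or host amino acids. Six healthy flasks would give you an unlabelled standard, and you might blame the instrument.

Even 2.5 mM glucose is too much, so use it only to grow the cells. At infection, wash them into glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Wild-type bacteria should then reach roughly 12% excess in alanine. Keep subsequent changes glucose-free, and harvest after about six hours, because these macrophages suffer during longer withdrawal.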